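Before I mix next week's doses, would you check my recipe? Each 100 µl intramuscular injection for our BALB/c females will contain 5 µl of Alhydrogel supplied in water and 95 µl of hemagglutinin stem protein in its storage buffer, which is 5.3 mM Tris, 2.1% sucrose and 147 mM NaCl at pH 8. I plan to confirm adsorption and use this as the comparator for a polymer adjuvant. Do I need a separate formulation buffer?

You do not. The buffer becomes a problem when stem protein on alum is injected in Tris–sucrose without NaCl. Mice then develop lower titers and weaker protection despite over 90% adsorption, and the competing adjuvant gets an easy win.

Your gel is salt-free, but the storage buffer supplies 95% of the injection. The final NaCl concentration is 147 × 95 / 100, or about 140 mM. The same arithmetic gives about 5 mM Tris and 2% sucrose, which is just the composition you want.

Combine the protein and gel as planned. Spin down an aliquot, assay the supernatant, and subtract the free protein from the input to find the amount bound. If you prepare lower antigen doses, dilute the protein in storage buffer so that it still contributes 95 µl. Resuspend the gel before filling each syringe, give both adjuvants on the same schedule, and compare stem-specific IgG.

Go ahead with the recipe as written, with no buffer exchange or added salt.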